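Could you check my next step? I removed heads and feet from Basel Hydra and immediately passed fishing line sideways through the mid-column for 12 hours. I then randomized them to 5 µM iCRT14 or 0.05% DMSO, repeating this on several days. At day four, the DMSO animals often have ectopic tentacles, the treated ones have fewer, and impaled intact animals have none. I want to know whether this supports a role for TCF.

Go ahead with the ordinary comparison. Missing heads can mislead when the stock is AEP, which induces Wnt genes without making ectopic heads, or when a regenerating oral end remains after lengthwise threading. You used Basel with transverse wounds, and your vehicle animals respond, so neither concern applies. Plot ectopic tentacles per animal, retaining the zeros, and estimate the treatment difference with a confidence interval, accounting for experimental day. A clear reduction supports TCF dependence. You need no change of strain or further amputation.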